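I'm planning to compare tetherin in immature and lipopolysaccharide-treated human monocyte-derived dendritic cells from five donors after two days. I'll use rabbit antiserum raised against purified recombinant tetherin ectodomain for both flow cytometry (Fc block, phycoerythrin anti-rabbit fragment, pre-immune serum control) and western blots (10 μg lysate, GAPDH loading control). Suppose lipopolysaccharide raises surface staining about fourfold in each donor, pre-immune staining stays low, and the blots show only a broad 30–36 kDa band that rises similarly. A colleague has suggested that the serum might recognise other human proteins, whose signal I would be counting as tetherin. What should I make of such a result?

A polyclonal serum can contain unwanted antibodies, and pre-immune serum cannot reveal those induced by immunisation. The question is how much signal they could contribute. If resting staining is 100 units and stimulated staining 400, a constant contaminant of 20 units would mean that tetherin really rose from 80 to 380, nearly fivefold. To create the increase, another protein would have to supply about 300 units, three times the entire resting signal, and be induced by lipopolysaccharide in every donor.

That protein would also have to migrate at 30–36 kDa, or escape detection on the blot while the band there coincidentally rose by the same factor. Antibodies to native epitopes can miss denatured proteins, so this is possible, but unlikely with a purified immunogen. Tetherin explains everything more simply: its roughly 20 kDa polypeptide carries two heterogeneous N-linked glycans, giving a broad band in this range under reducing conditions, and it is induced by the type I interferon that lipopolysaccharide elicits within hours. Two days allows ample accumulation.

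Saturation could affect the magnitude. As rough estimates, 100,000 cells bearing 100,000 molecules each present 17 femtomoles of antigen, whereas 100 μl containing 1 μg/ml specific antibody supplies about 700 femtomoles, a fortyfold excess. Any shortage would compress the increase. GAPDH can approach saturation at 10 μg, roughly 100,000 cells' worth, but protein-matched loading errors of perhaps 20% cannot produce a fourfold change, and would not affect flow cytometry.

The result should therefore be read as a roughly fourfold rise in surface tetherin, accompanied by a similar rise in total tetherin. The single appropriate band, agreement between methods and low pre-immune staining make meaningful cross-reactivity improbable, and the comparison can proceed as planned.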